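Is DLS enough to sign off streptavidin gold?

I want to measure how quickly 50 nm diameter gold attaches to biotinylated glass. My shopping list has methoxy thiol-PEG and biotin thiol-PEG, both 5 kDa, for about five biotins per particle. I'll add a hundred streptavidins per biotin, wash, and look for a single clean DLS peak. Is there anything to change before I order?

Make the methoxy PEG 3 kDa and keep the biotin PEG at 5 kDa, using 1575 moles to one. Your current pairing attaches around ten times more slowly even with that much streptavidin. The suspected reason is that the biotin gets hidden among its neighbours. The shorter coat loads well at 170 nM, whereas matching lengths need 1.7 μM to regain most activity.

DLS won't warn you, because good and poor batches size identically. Sign off on capture on your biotin glass, after subtracting a blocked-glass control.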